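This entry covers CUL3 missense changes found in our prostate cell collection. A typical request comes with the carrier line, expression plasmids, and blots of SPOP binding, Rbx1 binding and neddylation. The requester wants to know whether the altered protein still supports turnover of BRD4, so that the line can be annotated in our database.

Never enter "neutral" without steps 2 and 4. Even conservative changes outside known interfaces can spare assembly yet impair substrate capture.

1. Compare vector, wild type and variant at matched, nonsaturating CUL3 and SPOP expression. From normalized BRD4, S, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means normal and zero means inactive, provided wild type clearly lowers BRD4.

2. Immunoprecipitate SPOP from each condition and compare BRD4 per SPOP. Briefly inhibit the proteasome beforehand, since surplus BRD4 can conceal weak binding.

3. Consult the assembly blots to locate any fault. If assembly and capture are both normal but degradation fails, test ubiquitin transfer.

4. Deplete CUL3 and SPOP individually in the carrier and several wild-type lines. No BRD4 increase after confirmed depletion suggests an already inactive pathway. Check SPOP and degron sequences too.

5. Measure half-life, ubiquitination and mRNA with a degron-mutant control, because abundance also reflects synthesis. Attempt wild-type rescue to support causation.

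Support for this failure mode is limited, so annotate only what you measured, and only for BRD4.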